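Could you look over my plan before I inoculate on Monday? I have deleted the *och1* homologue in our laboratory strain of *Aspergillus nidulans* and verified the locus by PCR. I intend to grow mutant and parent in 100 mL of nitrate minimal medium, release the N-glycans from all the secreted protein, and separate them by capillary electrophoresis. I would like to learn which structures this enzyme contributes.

Add parallel Sabouraud cultures, starting with three days at 37 °C. In *A. fumigatus*, Och1-dependent glycans appear in that broth but are undetectable in minimal medium, so your plan could erase the difference. Use one broth batch and process an uninoculated blank. Also complement the mutant using the constitutive *gpdA* promoter. Looking well beyond Man9, accept peaks present in the parent, missing from mutant and blank, and restored by complementation. If only the *gpdA* strain makes extras, the enzyme works but probably goes uninduced. Try further media then, since your species may respond differently.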